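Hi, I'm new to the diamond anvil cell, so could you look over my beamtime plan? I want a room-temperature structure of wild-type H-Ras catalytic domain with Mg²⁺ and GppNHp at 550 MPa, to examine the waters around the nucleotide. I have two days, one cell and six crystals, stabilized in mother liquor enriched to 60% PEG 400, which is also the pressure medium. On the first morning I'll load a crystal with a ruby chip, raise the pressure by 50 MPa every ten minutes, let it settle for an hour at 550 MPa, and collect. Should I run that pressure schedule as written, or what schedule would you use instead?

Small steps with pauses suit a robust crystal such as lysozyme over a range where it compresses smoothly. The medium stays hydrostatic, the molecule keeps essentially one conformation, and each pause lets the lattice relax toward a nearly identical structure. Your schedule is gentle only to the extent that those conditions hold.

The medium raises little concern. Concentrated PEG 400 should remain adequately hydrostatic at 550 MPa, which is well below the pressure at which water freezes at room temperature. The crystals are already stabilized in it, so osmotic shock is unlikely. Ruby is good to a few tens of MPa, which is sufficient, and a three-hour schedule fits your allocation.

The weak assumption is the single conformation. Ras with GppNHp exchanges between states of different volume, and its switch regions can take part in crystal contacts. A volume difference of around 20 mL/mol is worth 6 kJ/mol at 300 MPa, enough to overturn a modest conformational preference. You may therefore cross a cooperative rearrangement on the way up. The schedule has so far assumed that the lattice can follow any such change within minutes. If it cannot, molecules in different conformations will share the crystal, long-range order will suffer, and an hour at the target may not restore it. That suggests allowing more time, although the energy estimate says nothing about how much or at what pressure.

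Those details come only from experiment, and the evidence is limited. Ras tends to stop diffracting when taken continuously beyond about 300 MPa, yet an overnight rest near 200 MPa allows good diffraction at pressures like yours. One would not predict that the useful wait lies below the transition, and slow cooperative switching is only a proposed explanation. The shortest adequate rest is unknown. A weak exposure on either side of 300 MPa would show whether your crystal has kept its order.

As written, the ramp carries a high risk of yielding no data. Step to about 200 MPa, leave the cell there overnight, and continue to 550 MPa next morning before settling and collecting. Recheck the ruby before resuming, and take those two weak exposures as you climb.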